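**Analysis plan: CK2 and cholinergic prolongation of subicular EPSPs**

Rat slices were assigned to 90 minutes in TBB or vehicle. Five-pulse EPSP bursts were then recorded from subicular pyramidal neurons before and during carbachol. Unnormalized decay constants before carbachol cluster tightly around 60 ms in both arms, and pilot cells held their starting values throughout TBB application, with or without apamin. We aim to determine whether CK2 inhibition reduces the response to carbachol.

**Choice of outcome.** Percentage change in decay becomes misleading when a CK2 inhibitor has already stretched the EPSP through an action outside SK channels. An agonist can then seem ineffective while still suppressing SK current, and that current must be measured directly. Here the arms start from matching raw values, and TBB application left decay steady. We will therefore use normalized decay as usual.

**Calculation.** An analyst blind to treatment will fit an exponential after the fifth EPSP in averaged baseline and carbachol traces. Each neuron will contribute the ratio R = τ_carbachol/τ_baseline.

**Comparison.** We will model log R with treatment as a fixed effect and animal as a random effect, reporting the treatment contrast and its 95% confidence interval.

**Interpretation.** A ratio closer to 1 under TBB than under vehicle will count as supporting evidence for CK2 involvement. A wide interval spanning no difference will leave the question open.

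**Reporting.** Published findings on these inhibitors are inconsistent, so anyone adopting this plan should verify baseline stability in their own tissue.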